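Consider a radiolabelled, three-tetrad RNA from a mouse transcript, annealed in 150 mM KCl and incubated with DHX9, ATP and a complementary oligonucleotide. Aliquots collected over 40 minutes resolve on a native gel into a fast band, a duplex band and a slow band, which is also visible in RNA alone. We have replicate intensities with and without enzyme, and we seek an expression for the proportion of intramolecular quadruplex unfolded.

Each labelled strand is in an intramolecular quadruplex (M), a duplex (D) or the slow species (H), which is probably intermolecular quadruplex if lithium annealing diminishes it. Dividing each intensity by M + D + H cancels loading differences and gives

m + d + h = 1.

Subtracting the same equation at time zero gives

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Product thus has two sources, and only the first bracket concerns our fold. Set that bracket to zero, and duplex still rises whenever h falls. The familiar ratio D/(D + M) equals d/(1 − h), so it enlarges the misleading signal. Subtracting a control cannot separate the brackets, because the enzyme may affect either.

We therefore keep the first bracket and divide by the starting amount:

U(t) = [m(0) − m(t)]/m(0) = 1 − m(t)/m(0).

DHX9 detectably unfolds the intramolecular form only if U reproducibly exceeds its enzyme-free value. Constant m gives U = 0 at any duplex yield. This expression misses refolding before capture, and measures net change if M and H interconvert.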